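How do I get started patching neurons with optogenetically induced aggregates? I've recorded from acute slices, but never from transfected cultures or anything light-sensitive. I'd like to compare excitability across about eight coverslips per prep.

I'd induce aggregates in the incubator, then patch one coverslip at a time, finding cells by a red tag. Assuming a Cry2 construct, transfect sparsely around DIV 7 to 10 and record around DIV 14. Pilot the blue light dose first. Practice on spare coverslips, since cultured cells are flatter and need much less positive pressure than slices.

Your slice potassium gluconate internal and 4 to 6 megohm pipettes should work. Use a HEPES bath matched to the culture medium's osmolarity, which can be well below that of ACSF, with the internal slightly lower. Add 10 µM NBQX, 50 µM AP5 and 10 µM gabazine. Measure resting potential, then hold near -65 mV and give 500 ms steps in 10 to 20 pA increments for input resistance, rheobase and firing curves.

Carry dishes in foil, put a red filter in the transmitted light path, and avoid GFP excitation, which activates Cry2. Photograph each cell before breaking in.

Eight coverslips at 45 to 60 minutes each is a full day, so stagger induction to give each the same short wait after lights-off. Even inclusions that look stable at first may dissolve over hours in darkness. This varies between systems, so check on a spare coverslip that yours outlast the wait plus the recording.

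Alternate conditions and expect two to four cells from each coverslip. I'd use two each of construct lit, construct dark, fluorophore-only lit and fluorophore-only dark, over at least three preps, accounting for prep in the analysis. If transfection leaves neurons unhealthy, switch to lentivirus.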